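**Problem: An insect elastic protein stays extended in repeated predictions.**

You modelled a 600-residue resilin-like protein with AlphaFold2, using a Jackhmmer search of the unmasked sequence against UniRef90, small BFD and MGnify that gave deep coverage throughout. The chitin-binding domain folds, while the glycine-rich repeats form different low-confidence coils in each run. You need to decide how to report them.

**Assessment:** Report the repeats as having no predicted stable fold, consistent with disorder.

A coil can be a search artefact when ColabFold's default MMseqs2 search aligns a globular domain but finds almost nothing for the adjacent repeats. The warning sign is a collapse in per-residue depth, and the remedy is to search again with Jackhmmer. Your alignment already comes from Jackhmmer and covers the repeats deeply. Missing coverage therefore does not explain this result, and there is no reason to redo the search.

**Action:** Continue with the models you have. State the search method and databases, and give depth and pLDDT separately for the domain and the repeats. Interpret the folded domain as far as its confidence allows. You may omit the repeats from a close-up figure if the legend says so, but do not measure contacts or dimensions from their coordinates.

**Limit:** Some repeats really are disordered, although a prediction cannot prove it. If your conclusion depends on disorder, seek NMR evidence in the relevant physical state. Circular dichroism alone can confuse disorder with polyproline-II or polyglycine-II conformations.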